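An RNA chemist might assume that a capture tag merely provides a handle. Built into a probe that crosslinks to a drug's targets, however, it can bring down enough irrelevant RNA to obscure them, probably because the tag or linker binds RNA itself.

Tags can also subtract function. A yeast trafficking mutant may yield no strain with its usual Golgi marker enzymes tagged, probably because wall building is already impaired. Another Golgi protein can carry the tag. Neither attachment is a passive passenger.

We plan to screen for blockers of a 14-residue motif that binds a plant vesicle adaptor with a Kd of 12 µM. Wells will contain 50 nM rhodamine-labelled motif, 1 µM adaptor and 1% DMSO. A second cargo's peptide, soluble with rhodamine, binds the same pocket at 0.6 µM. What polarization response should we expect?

The readout depends on an untested conjugate, and added groups can change a molecule's associations. Like the RNA probe, ours might become sticky, possibly aggregating and raising background. That needs checking, but the specific response will be small even without it: only about 8% will bind, so inhibitors could be missed.

Follow the Golgi solution and change carriers, since the tracer need not be the peptide being blocked.

1. Label the tighter cargo peptide, and confirm its solubility and Kd with DMSO present.
2. Set adaptor to Kd plus half the tracer concentration, roughly 0.6 µM.
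3. Titrate the unlabelled motif to about 240 µM as the displacement control. Polarization should approach that of free tracer.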